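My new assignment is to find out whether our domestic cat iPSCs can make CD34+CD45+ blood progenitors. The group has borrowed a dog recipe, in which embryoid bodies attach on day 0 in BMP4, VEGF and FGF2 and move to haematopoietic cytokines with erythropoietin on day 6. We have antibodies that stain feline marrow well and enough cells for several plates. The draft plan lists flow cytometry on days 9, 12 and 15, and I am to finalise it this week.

All three dates could come too late. With this recipe, dog cells become double-positive around days 6–7, just as round cells appear and the cytokines change, and can lose that population by day 9. Their floating cells continue to increase but turn largely erythroid. If cat cells behave similarly, our draft would make a successful differentiation look like a failure.

The canine timing is thinly supported, and I cannot assume that it transfers to cats. I will therefore use day 7 as a first guess and harvest separate wells every day on days 5–9. I will also keep spare wells, continuing daily if round cells emerge later or the double-positive count is still rising.

I must keep the suspended cells when I feed on day 6. At each harvest I will stain the supernatant cells and the gently dissociated layer separately, then multiply each viable count by its CD34+CD45+ fraction. The highest total will set our collection day, however sparse the wells look. A 14-day methylcellulose assay will then show whether those cells can form colonies.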